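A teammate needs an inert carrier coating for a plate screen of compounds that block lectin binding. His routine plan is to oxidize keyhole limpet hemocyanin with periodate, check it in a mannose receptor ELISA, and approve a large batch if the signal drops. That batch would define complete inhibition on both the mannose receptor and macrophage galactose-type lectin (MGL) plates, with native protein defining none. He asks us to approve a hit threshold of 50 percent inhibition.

The threshold depends on a floor that this material cannot supply. Periodate lowers mannose receptor binding to plate-bound keyhole limpet hemocyanin, so his batch check should pass. However, it raises MGL binding from low to substantial.

His score would be 100 × (native − test)/(native − oxidized). On MGL plates the denominator is negative, so a real inhibitor would score below zero and be discarded. A loss with one receptor does not qualify the coating for another.

He should characterize it as a modified ligand, with native, oxidized and PNGase F-treated carrier coated at the same concentration and probed with each receptor. He can expect both treatments to weaken mannose receptor binding, and only oxidation to strengthen MGL binding. The digest cannot serve as the floor either, since it keeps some glycan and binds MGL much as native protein does.

We should decline the threshold and the bulk batch for now. Ask for that three-form comparison, and have him redefine complete inhibition using native-coated wells with EDTA, which blocks calcium-dependent lectin binding.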